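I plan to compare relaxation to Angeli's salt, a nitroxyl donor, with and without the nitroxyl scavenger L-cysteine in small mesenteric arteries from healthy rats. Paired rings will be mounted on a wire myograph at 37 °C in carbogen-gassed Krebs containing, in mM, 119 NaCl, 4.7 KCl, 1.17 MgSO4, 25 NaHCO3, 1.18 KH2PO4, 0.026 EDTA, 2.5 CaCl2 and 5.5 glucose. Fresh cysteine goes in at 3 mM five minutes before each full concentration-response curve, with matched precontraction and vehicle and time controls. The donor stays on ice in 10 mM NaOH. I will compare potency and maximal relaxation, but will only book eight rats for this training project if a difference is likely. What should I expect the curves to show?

Angeli's salt releases nitroxyl with a half-life of two to three minutes at 37 °C and physiological pH, and nitroxyl relaxes small arteries largely through soluble guanylate cyclase. Thiols trap it very rapidly. At 3 mM, cysteine is in 300-fold excess over even 10 µM donor, so it should intercept most of the nitroxyl before it reaches the muscle.

That effect could be masked if trace copper oxidised nitroxyl to nitric oxide in the bath, because cysteine can preserve or even enhance nitric oxide responses. However, your Krebs contains 26 µM EDTA. Although calcium is about a hundred times more abundant than the chelator, EDTA binds copper roughly a hundred million times more tightly, so trace copper will remain bound. This also slows cysteine oxidation under carbogen, and a fresh addition before each curve should leave plenty of thiol.

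The donor also releases nitrite, a vasodilator that cysteine will not remove. You get about one nitrite per donor molecule, though, and in oxygenated buffer it generally takes tens to hundreds of micromolar to relax arteries. It could therefore contribute at the top of the curve, but should barely affect the lower concentrations where the curves separate.

A misleading difference could arise if cysteine changed the starting tone, or if alkali or fading contraction looked like relaxation. Your matched precontraction and vehicle and time controls cover these, and small additions of 10 mM NaOH are easily buffered by 25 mM bicarbonate.

You should expect concentration-dependent, near-complete relaxation with the donor alone and a clear rightward shift with cysteine, probably several-fold to around tenfold or more. Maximal relaxation may be preserved, or look lower if your range ends before the shifted curve levels off. I am confident of the direction, though less sure of the size. Eight pairs give good power for a shift of half a log unit even if the paired differences have a standard deviation of 0.4, so book the rats and go ahead as planned.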